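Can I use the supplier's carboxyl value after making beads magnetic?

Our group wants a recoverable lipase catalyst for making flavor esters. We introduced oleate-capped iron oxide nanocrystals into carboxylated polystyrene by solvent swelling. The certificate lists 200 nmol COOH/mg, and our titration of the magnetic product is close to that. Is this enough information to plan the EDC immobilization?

Measure coupling on the magnetic beads first. Oleate-capped quantum dots accumulate on such beads' surfaces and can remove roughly two-thirds of usable sites without lowering the titration, apparently because oleate gets counted too. Iron oxide may behave similarly, though that is an extrapolation. To check, saturate magnetic and untreated beads with the cleavable amine N-APPA using EDC/sulfo-NHS. Wash, release with TCEP, and read the particle-free liquid at 343 nm. In a 1 cm cell, nmol/mg equals 125 × blank-corrected absorbance × mL of liquid ÷ mg of beads. Lipase will reach fewer sites, so optimize its dose separately.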